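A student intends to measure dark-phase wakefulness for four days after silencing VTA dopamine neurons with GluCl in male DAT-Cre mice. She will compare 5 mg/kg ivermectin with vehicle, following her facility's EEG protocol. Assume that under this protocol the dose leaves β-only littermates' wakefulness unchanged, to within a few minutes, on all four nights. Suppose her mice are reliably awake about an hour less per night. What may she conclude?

**When does a vehicle comparison mislead?** It misleads when ivermectin alters sleep without a functional channel, as 10 mg/kg does in such males by increasing waking at the expense of NREM and REM sleep.

**Does that apply here?** No. Her dose leaves β-only littermates unchanged in the same assay across her whole window, within limits far smaller than her effect.

**How should she proceed?** She should run the ordinary paired test of ivermectin against vehicle and attribute the lost wakefulness to silencing.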